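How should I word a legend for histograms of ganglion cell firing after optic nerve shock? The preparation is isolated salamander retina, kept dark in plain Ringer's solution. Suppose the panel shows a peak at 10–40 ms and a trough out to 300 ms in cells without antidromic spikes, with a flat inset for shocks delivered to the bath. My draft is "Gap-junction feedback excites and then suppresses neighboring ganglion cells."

Your draft names a mechanism that the panel doesn't test. Neither the flat inset nor the lack of antidromic spikes shows that the peak comes from other cells. In this preparation, a gap-junction blocker removes the trough in most cells yet leaves the peak. The shock may partly change the cells' own excitability, although nobody has demonstrated that.

To claim a mechanism, record the same cells before and during 100 µM meclofenamic acid, and score peak and trough separately against the 320 ms before the shock.

- If only the trough goes, coupling alone probably doesn't explain the peak. Confirm uncoupling and test glutamate blockers before writing "intrinsic."
- If both go, with baseline firing and the retina's antidromic responses intact, consider coupling for both.
- If the trough stays, verify the block independently.

Test dependence on inhibition in a separate run with 100 µM picrotoxin plus 1 µM strychnine.

For your drug-free panel, write: "Optic nerve stimulation evokes brief excitation followed by prolonged suppression of spontaneous firing. Bath stimulation evokes no detectable response (inset)."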